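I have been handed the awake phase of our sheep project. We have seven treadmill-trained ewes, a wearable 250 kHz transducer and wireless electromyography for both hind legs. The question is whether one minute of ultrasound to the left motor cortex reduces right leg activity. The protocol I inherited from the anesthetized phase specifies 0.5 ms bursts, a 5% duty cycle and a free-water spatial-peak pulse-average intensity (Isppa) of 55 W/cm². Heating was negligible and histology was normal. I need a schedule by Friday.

My first thought is to copy those settings, but temperature and histology cannot tell me what a conscious ewe will put up with. Most may shake their heads or jerk at this level, however well trained they are. Nobody knows why. It need not be pain, but the scalp gets the beam before the skull attenuates it, so they may feel something. Each ewe therefore needs her own intensity.

First I will estimate the brain dose. With skull intensity transmission near 0.26, in situ Isppa is 55 × 0.26, or about 14 W/cm². Multiplying by 0.05 gives a temporal average of about 0.7 W/cm². That looks small, but it can still provoke reactions.

Next comes the part I must not skip. Before any data collection, each ewe gets about ten seconds of sonication. If she reacts, I lower the intensity and repeat until she stays undisturbed. I should expect to end near a third of the original, around 5 W/cm² in situ, and occasionally near a tenth. Working upward from a low setting would be gentler, though that approach is untested. If we add excitatory pulsing, it gets a separate test of five bursts.

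I will log each final intensity and reuse it for that ewe's off-target control. On-target, off-target and no-ultrasound sessions will run in random order, with video so that I can exclude unrelated movement.

Finally, I need to show that the dose still works. During steady walking, I will average the rectified signal from each leg in 30-second segments and calculate 100 × (segment − baseline) / baseline. I am looking for a right-sided drop of several percent that recovers within a couple of minutes and is absent in controls. Her stepping may look unchanged.

These expectations rest on thin evidence, so I will retest if we change the restraint, beam path or frequency.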